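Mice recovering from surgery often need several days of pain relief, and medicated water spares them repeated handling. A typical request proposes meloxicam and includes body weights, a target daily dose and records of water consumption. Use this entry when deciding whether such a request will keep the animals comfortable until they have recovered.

1. Calculate 0.5^(hours of low drinking ÷ half-life), because mice drink little in daylight and bottle weights show only totals. Meloxicam halves about every 2.3 hours, leaving a sixth after six hours. Expect daytime levels below the estimated therapeutic range.

2. Reject five days of meloxicam at 20 mg/kg/day, because it can cause gut damage and life-threatening illness, particularly in females. Increasing the dose adds danger.

3. Choose another drug or route with the veterinarian. Carprofen has better support in water, but confirm that it works for your procedure and cover surgery separately. Injected meloxicam at 5 mg/kg lasts only about six hours.

4. Test new regimens in both sexes, drawing plasma at lights-on and lights-off, early and late in treatment, to catch troughs. Include stomach and small-intestine histology, since injury can be silent.

5. Include treated, unoperated controls, because side effects can resemble pain.

6. Score pain late in the day, because the therapeutic range comes from other species and low plasma levels do not prove lost relief.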